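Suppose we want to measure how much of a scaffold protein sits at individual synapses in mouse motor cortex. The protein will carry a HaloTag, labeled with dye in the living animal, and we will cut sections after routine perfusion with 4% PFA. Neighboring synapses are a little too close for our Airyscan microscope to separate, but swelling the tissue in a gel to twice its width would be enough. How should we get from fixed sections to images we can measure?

Your first thought is probably a standard expansion protocol, with protease or hot SDS to soften the tissue. Here you can do without that step. Lightly anchored mouse brain in a high-acrylamide, low-acrylate gel expands about twofold in pure water without visible cracks.

That rests on inspection, and results differ between labs. With more acrylate, crosslinker and anchor, unsoftened brain typically cracks or deforms in water. Nobody knows what causes the difference, so take this recipe whole, and start with a spare section that you have imaged beforehand.

First, anchor it for 1 hour in 0.033 mg/ml acryloyl-X in PBS. Next, shake it on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize it in a chamber at 37°C for 1 hour. Trim the gel and give it three 1-hour washes in pure water.

Now flatten it in a glass-bottom well, under a coverslip held by silicone grease. If gels drift, precoat the wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo. Image by Airyscan with a 40×/1.2 water objective and 57 × 57 × 230 nm voxels.

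Compare landmark distances with your earlier image, and look for cracks and distortion. The picture will be dimmer, because doubling every dimension dilutes dye eightfold. To judge real loss, sum background-subtracted fluorescence through the same piece of tissue. We omit softening in the hope of preserving dye, though that benefit isn't established for this gel.

If the signal is weak, review labeling and imaging. If the spare is damaged or distorted, hold the rest, review recipe, fixation and thickness, and pilot any change. If it is intact, evenly doubled and bright enough, expand your motor cortex sections in water without softening.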